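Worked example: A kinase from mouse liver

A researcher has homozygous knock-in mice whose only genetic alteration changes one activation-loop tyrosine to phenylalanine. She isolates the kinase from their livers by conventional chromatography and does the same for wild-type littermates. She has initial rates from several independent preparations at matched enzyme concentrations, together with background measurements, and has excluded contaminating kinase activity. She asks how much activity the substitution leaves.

The enzyme comes from the endogenous gene and has no fusion partner. That matters because tags can affect a mutant differently from wild type, leaving it active on MBP but almost inactive on GST. Results from fusions therefore deserve comparison across tags.

Here no tag exists to distort the measurement, and the standard analysis applies. Subtract background from both rates, divide the mutant value by the wild-type value, and give the uncertainty across preparations. This fraction describes the activity remaining in the enzyme as isolated from liver.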